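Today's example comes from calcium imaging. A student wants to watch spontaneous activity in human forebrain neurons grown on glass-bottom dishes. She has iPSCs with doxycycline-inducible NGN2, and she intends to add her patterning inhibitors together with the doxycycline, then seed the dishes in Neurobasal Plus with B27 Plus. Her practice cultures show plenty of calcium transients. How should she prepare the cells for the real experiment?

She should seed them in standard Neurobasal with B27 lacking vitamin A, and move to Plus only after seven days. Young NGN2 neurons still respond to regional cues, and immediate Plus steers them posteriorly, even after forebrain patterning. They remain active, so her movies won't warn her.

She should also finish patterning before adding doxycycline. That means four to six days, preferably six, of 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2. Two weeks after seeding, she should look for FOXG1 and TBR1 in most cells, with little HOXA1.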